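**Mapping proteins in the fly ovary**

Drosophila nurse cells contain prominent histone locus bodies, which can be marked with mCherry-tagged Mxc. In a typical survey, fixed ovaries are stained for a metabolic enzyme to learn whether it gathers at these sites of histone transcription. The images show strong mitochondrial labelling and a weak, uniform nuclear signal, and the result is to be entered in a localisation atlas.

Before recording absence, challenge the same antibody with bodies known to contain its target. Mitochondrial labelling and anti-mCherry staining can both succeed while the enzyme remains hidden there. Express a GFP-tagged enzyme with its epitopes intact and its mitochondrial presequence deleted, and stain identically, using far-red detection. For each channel, divide body intensity by nucleoplasmic intensity after subtracting background. Enter "no detectable enrichment" only if antibody signal follows GFP into the bodies. Otherwise, enter "undetermined". The fusion tests detectability alone, and the frequency of such misses is unknown.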